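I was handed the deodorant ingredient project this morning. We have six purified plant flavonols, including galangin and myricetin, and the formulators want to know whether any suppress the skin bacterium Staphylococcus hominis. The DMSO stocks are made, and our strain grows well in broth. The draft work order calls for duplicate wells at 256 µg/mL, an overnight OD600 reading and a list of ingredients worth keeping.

What could I conclude from a cloudy well at 256? Very little. Against S. aureus, some flavonols inhibit over a narrow range and then allow growth at only two to four times the MIC. If that happens here, the work order would have me discard something that works at a lower dose.

Simply choosing a lower dose won't do either, since myricetin can need more and can kill at high concentrations without regrowth. The change that matters most is giving every compound its own series.

First, I'll plate 8, 16, 32, 64, 128, 256 and 512 µg/mL with equal DMSO throughout, and read them all. Wider spacing could jump over a window.

Second, I'll prepare cell-free blanks at each concentration so that color and precipitate aren't counted as bacteria. Each dose gets its own percent inhibition: 100 × [1 − (test − compound blank)/(solvent control − medium blank)].

Third, I'll keep anything reaching 50% at any dose, whatever happens above it. I won't average across doses or force a sigmoid, because either could bury the active wells.

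Fourth, I'll run the keepers across 2–512 µg/mL, going lower if the bottom well is inhibited. I'll report the lowest concentration that reproducibly prevents growth as the MIC, alongside any higher ones that permit it.

Fifth, I'll repeat any series that reverses, reading OD600 hourly for 24 hours. That should separate a real window from a pipetting slip and expose inhibition that wears off before morning.

The growth-curve evidence for reversal is thin, its cause is unsettled, and labs get different answers for the same compound even in S. aureus. S. hominis may show no window at all, so my own curves must decide. I'll write "MIC > 512 µg/mL" only where the entire series grows.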